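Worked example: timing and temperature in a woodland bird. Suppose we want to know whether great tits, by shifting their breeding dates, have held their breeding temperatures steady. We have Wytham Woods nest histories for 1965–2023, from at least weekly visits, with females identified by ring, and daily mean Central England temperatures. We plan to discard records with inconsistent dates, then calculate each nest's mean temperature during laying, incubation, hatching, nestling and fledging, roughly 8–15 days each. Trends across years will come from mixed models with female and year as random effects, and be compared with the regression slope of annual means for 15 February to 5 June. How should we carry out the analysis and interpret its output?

The temperatures are regional, so they will differ somewhat from those in Wytham. A steady offset, however, leaves a trend unchanged, and daily weather in Oxfordshire follows the Central England series closely. Any gradual local drift would also enter both sides of our comparison and largely cancel. The series is suitable for this question.

For each stage, we model nest temperature with calendar year as a continuous fixed effect, keeping random intercepts for female and year. The random year term recognises that nests in one spring share their weather. We then regress the fixed-window means on year and report all slopes in °C per decade with confidence intervals. To estimate each difference between slopes, we can resample whole years and refit both models. Fitting laying date against year tells us how far breeding has advanced.

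If the fixed window warms while a stage's slope is clearly smaller and tightly bounded near zero, earlier breeding has held the air temperature at that stage roughly steady. A positive but shallower slope indicates partial compensation, and matching slopes indicate little or none. An interval covering both zero and the background trend is inconclusive.

For illustration, background warming of 0.30 °C per decade against a nestling slope of 0.03 would mean that the birds had avoided about 90% of the warming at that stage. We report all five stages, since compensation at laying need not persist to fledging.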